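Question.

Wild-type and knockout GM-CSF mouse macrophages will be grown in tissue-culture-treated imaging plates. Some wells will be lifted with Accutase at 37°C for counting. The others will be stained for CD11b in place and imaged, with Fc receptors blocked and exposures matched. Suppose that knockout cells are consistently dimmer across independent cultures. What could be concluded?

Model answer. Antibody capture by Fc receptors is the obvious concern with macrophages, but these are blocked.

More interesting is a digestion appearing in an experiment on surface abundance. Enzymes used to free cells can also trim what the cells display, making a preparation loss look like low expression. Warm Accutase does lower CD11b staining on these macrophages, probably by proteolysis, which is why flow measurements call for ten minutes at room temperature followed by gentle scraping.

For that to happen, however, the enzyme must touch the cells whose staining is measured. Here it enters only the counting wells, and the imaged cells are never detached. The ordinary interpretation therefore holds. Compare background-corrected intensity per cell, using independent cultures as replicates, and conclude that the knockout cells display less antibody-accessible CD11b.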